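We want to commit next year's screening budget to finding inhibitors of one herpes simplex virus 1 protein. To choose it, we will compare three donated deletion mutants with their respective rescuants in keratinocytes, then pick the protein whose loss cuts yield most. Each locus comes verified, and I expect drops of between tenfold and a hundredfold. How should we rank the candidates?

First establish that each drop belongs to the deleted gene. A mutant and its supplied rescuant can be right at the locus yet differ by around a dozen protein-altering mutations elsewhere. If one of those lowers yield, you could spend the year screening the wrong protein, however tight your replicates are.

1. Sequence the complete genomes of all six stocks you will assay, keeping passage low.
2. Map the reads to one reference and check each deletion's true extent.
3. Within each pair, list unshared substitutions, indels, large deletions and foreign sequence. Note coding effects, read frequencies and unresolved regions.
4. Accept pairs that share essentially all near-fixed variants outside the edit, and rank them by mean log rescuant yield minus mean log mutant yield.
5. Keep any mismatched candidate provisional, since a mismatch weakens its case without refuting it. Admit it once independent, sequenced mutants show the drop and several viruses with that locus intact do not.

Commit the budget to the largest drop that has passed one of these checks.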